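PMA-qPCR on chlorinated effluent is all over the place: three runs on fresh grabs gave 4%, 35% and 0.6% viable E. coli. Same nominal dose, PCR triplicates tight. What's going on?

My best bet is that the grabs received different effective chlorine exposures. Ammonia, nitrite and organic load change the residual at a fixed dose, while flow changes contact time. Tight triplicates only vouch for the PCR step.

- For variable exposure, record free and total chlorine and flow at sampling. Collect straight into thiosulfate, about 100 mg/L, and process after a consistent, chilled hold.
- Solids may be consuming dye and blocking light, inflating the viable fraction. Wash the cells, dilute to a consistent low turbidity, and try 50 µM PMA with ten minutes in the dark and 15 under LEDs, mixing halfway.
- Recovery or inhibition may differ between the dye and no-dye tubes. Mix well before splitting, handle both identically, add an extraction control and check that tenfold diluted DNA runs about 3.3 cycles later.

To separate these, take one quenched grab through three independent pairs with and without dye, and culture it too. Disagreement between pairs points to handling. Also spike an excess of heat-killed E. coli into effluent concentrate and buffer, where weaker suppression in effluent points to the matrix. If both checks pass on a couple of grabs, the variation is probably real.

For disinfection performance, rely on Colilert or membrane filtration. Chlorine kills well before membranes admit PMA, so even reproducible percentages can greatly overstate survival.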